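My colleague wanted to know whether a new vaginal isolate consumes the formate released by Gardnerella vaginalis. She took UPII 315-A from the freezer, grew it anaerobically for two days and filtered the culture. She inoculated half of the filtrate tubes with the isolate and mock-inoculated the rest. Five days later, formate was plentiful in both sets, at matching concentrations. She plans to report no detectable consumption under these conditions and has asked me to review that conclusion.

Her conclusion stands. A negative result misleads when the donor never supplies the compound, as happens with the type strain, ATCC 14018, which has a premature stop in its pyruvate formate-lyase gene and releases no detectable formate. That is why a working pathway matters more than type status when picking a donor.

She used UPII 315-A, however, which makes formate like other Gardnerella, and her mock-inoculated tubes show that it was available. The isolate had formate and left it there. She can report the result as planned, without changing donors.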